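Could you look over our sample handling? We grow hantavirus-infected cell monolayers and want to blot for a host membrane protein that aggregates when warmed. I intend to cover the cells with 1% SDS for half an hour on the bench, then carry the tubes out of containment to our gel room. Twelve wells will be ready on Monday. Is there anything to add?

Keep Monday's tubes inside. Hantavirus-infected cells can stay infectious after that treatment, although SDS readily inactivates free virus. A detergent's harshness does not predict what it achieves on cells.

Switch to the milder 0.5% NP-40 for 30 minutes. Evidence for it is limited, so test your complete buffer on your densest infected wells. Remove the detergent, culture the material on fresh cells for at least 7–9 days, and run an immunostained plaque assay on the supernatant. Saline-treated infected cells and virus-spiked processed lysate must score positive. Seek biosafety approval only if every treated replicate is negative.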